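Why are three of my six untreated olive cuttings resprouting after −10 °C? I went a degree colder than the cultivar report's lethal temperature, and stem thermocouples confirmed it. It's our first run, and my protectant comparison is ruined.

Most likely the report's lethal temperature is an LT50, the point at which half the samples die, so three survivors out of six a degree lower is an ordinary result. If it does mean a complete kill, check how many cuttings were tested at that temperature. Even three deaths out of three fits true survival as high as 63%, and going a degree colder doesn't guarantee a kill. Check how it was measured, too, because values from leaf browning or electrolyte leakage can differ by several degrees from those based on regrowth. Six cuttings also give only a rough estimate: your result fits a true survival rate anywhere from about 12 to 88%.

The next possibility is that your material was hardier. Olive gains several degrees of tolerance after cool weather, and mature wood withstands more than soft growth, so compare your season and wood age with the report's. Your freeze may also have been gentler, either because the hold was shorter or because some stems supercooled and never froze. Look in the thermocouple traces for the brief temperature rise as ice forms. If only the dead cuttings show it, suspect supercooling. If the sprouts all come from below the compost line, the bases were probably insulated, and you should score the exposed buds separately.

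Your comparison may well be usable, since 50% control survival leaves room to see both protection and harm. Keep everything for six to eight weeks, because cuttings can sprout on reserves and then collapse. Then score the proportion of live buds, browning under the bark and regrowth weight in both groups. Treat the result as a pilot, since even six of six treated survivors against your three could be chance.

Next time, first run untreated cuttings from one batch at −6, −9, −12, −15 and −18 °C, with about ten at each and an unfrozen set at 4 °C. Cool at 2 °C per hour, seed the damp stems with ice at about −2 °C, hold each target for an hour and thaw overnight at 4 °C. Then compare treated and untreated cuttings, randomised within the same runs, at three temperatures around your own LT50. Keep the groups equal in size, because some controls will survive. If material is short, use at least twenty per group at one temperature that kills about three quarters of controls.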